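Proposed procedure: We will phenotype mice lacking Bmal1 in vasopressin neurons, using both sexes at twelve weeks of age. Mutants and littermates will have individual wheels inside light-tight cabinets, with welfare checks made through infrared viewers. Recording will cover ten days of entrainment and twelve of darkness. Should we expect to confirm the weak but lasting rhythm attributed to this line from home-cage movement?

Reviewer's comments: Stray light is the familiar threat to a free run, but your cabinets and viewers deal with it.

The harder problem is that a brief look at one behaviour is meant to confirm the durability of another. Feeble oscillations needn't last equally long in every output, and a record that stops early can't distinguish one that endures from one that is dying away.

Twelve days on wheels will probably show split activity with a long period. You might call that a lasting rhythm just as it was about to disappear.

Although these mice usually keep a weak rhythm in home-cage movement, most can lose it in running after about 10–20 dark days. Don't assume that a wheel will shore it up. The reason is unknown and laboratories differ, so establish what your colony does.

1. Extend darkness to four weeks.
2. Fit motion sensors to the cages, and include a group without wheels if possible.
3. Test each mouse's first and last weeks separately by chi-square periodogram.
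4. Report the fraction rhythmic in each window, after verifying that controls remain rhythmic and mutants run enough to be scored.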